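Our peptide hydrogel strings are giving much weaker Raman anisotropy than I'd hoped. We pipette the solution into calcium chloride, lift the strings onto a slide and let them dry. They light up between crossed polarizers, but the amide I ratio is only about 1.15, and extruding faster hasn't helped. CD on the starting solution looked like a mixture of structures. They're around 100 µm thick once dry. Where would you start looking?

I'd start with the peptide solution. Mixed CD and no benefit from faster extrusion suggest that too little has assembled into long fibrils that flow can align. A small aligned fraction can still look bright in a string that thick.

First rotate a string between crossed polarizers, both wet and dry. Uniform extinction every 90° suggests aligned fibrils, perhaps diluted by unoriented material, patchiness while wet suggests poor alignment during gelation, and deterioration afterwards implicates handling or drying.

- To improve assembly, check the pH and compare fresh solution with an aliquot aged overnight. For peptide amphiphiles, about 1 wt% held at 80 °C for 30 minutes and cooled slowly is a usual starting point. Look for stronger β-sheet CD, if that is your expected structure.
- To preserve alignment, drag the tip steadily through the bath, rinse briefly in water, and dry the string across a gap with both ends fixed.
- To reduce polarization scrambling, especially in cloudy strings, focus near the surface or make thinner ones. Check the setup with degummed silk.

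Before making more, fit the β-sheet component near 1670 cm⁻¹ separately, since the whole band can hide its anisotropy. Residual TFA can also contribute there. If your sequence could form both α- and 3₁-helices, their amide I anisotropies might cancel, since their carbonyls lie along and across the helix axis, respectively. That is a long shot in a peptide gel, but clear polarization of helical amide III near 1266 cm⁻¹ would suggest alignment that amide I misses. If the ratios stay low, use AFM or TEM to check for long fibrils, or X-ray scattering to measure alignment independently.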